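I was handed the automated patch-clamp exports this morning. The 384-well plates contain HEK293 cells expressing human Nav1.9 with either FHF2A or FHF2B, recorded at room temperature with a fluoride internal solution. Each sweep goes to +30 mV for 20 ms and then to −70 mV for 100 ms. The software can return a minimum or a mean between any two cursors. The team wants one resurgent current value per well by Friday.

A 100 ms step at −70 mV gives Nav1.9 time to develop its slow, sustained inward current. That is probably window current, and I should see it in the FHF2B wells too, because it needs no FHF. The resurgence I want peaks at around 2 ms and decays with a time constant near 8 ms.

Cursors spanning the step could therefore score my negative controls as positive. Using the final mean as a baseline would also be wrong, since I would be removing current that had not yet developed at the early peak.

I'll overlay normalized FHF2A and FHF2B sweeps first. My first cursor goes where the FHF2B tails have mostly gone, and my second goes before the slow rise. I'll try opening at 4 ms, accepting a loss of roughly a fifth of the peak, and move earlier if this instrument's tails permit.

With the cursors locked across wells, I'll export 100 × (leak-subtracted minimum between them)/(peak transient current near −30 mV). I need the activation sweeps for that denominator. Late current gets its own column.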